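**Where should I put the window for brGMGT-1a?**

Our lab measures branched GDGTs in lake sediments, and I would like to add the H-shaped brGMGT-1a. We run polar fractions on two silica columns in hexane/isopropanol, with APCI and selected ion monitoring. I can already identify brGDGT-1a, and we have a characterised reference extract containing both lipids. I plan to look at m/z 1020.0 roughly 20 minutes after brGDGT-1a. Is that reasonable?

**Best answer**

Yes, go ahead. That expectation causes trouble when people carry it over to reversed-phase C18 methods, where brGMGT-1a should be sought within a minute after brGDGT-1a, even though bridged isoprenoid tetraethers precede their partners there. Silica with hexane/isopropanol is normal phase, so the familiar delay of about 20 minutes applies to you.

Monitor m/z 1020.0 generously around that time, inject your reference extract to fix the exact positions, and integrate the matching peaks as usual.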